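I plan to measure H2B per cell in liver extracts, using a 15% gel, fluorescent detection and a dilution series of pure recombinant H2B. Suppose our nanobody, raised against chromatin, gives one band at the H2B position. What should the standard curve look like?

It could be flat. Your standard is a lone subunit, whereas your samples contain its companions, and binding that relies on a companion fades without it. Some membrane proteins similarly catch a partner on another cell only when their own cell also carries it, so tests omitting that copy come up empty.

If your nanobody needs H2A, the standards will under-read, inflating your estimate or making it impossible.

One clean band doesn't establish a one-chain epitope. A nanobody can give that band yet recognise only the H2A–H2B dimer, probably reassembled on the membrane. Before calibrating, blot H2A, H2B and an equimolar mixture, with 0.5–1 µg of each histone throughout. If only the mixture reacts, confirm by overlaying each blotted histone with its soluble partner, and by ELISA on singles and dimer.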